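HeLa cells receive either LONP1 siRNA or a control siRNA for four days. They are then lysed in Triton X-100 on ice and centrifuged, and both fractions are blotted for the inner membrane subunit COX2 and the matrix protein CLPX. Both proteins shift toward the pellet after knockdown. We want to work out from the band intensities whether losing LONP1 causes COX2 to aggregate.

Let A be resistant aggregate, D dispersible material and T total COX2. Detergent alone gives pellet/(pellet + supernatant) = (A + D)/T, so no amount of replication isolates A. For membrane proteins, D can dominate even when matrix proteins truly aggregate.

Sonication releases D, leaving approximately A/T. Therefore, split each lysate, sonicate half on ice in the detergent before centrifugation, and spin both identically. Aggregation is supported if knockdown raises the sonicated share. If COX2 is released while CLPX stays pelleted, report sonication-sensitive insolubility, which leaves its folding undetermined.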